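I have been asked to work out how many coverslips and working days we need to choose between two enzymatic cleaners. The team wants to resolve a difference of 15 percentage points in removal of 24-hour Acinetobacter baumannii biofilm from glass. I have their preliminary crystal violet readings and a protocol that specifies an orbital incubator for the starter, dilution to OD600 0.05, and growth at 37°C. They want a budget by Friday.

These readings depend on how the starter grew, even after every inoculum is brought to one OD. Static starters give considerably more biofilm than agitated ones. If I simply feed the existing numbers into a power calculation, I may budget for extra replicates to compensate for a needlessly small signal.

I can't apply a correction factor, because the gain is too uncertain. I need a pilot with our strain. I'll grow at least three independent cultures still and three shaken, in low-salt LB at 37°C for about 24 hours, using matching vessels and volumes. I'll mix at harvest, dilute directly to 0.05 and run the coverslip assay. The static mean divided by the shaken mean, both minus blank, gives my gain.

The difference we must resolve is 0.15 times the blank-corrected untreated static mean. I'll size the experiment from that and the scatter between cultures, including some cleaned coverslips to check their variability. Friday's budget will be provisional, and it will specify unshaken starters for both cleaners and all controls.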